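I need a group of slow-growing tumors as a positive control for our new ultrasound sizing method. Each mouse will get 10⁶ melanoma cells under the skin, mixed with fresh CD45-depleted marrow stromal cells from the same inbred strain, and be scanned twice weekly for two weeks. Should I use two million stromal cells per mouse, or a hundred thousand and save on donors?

Rejection of the marrow cells as foreign is no concern, since donors and recipients share a strain.

What I'm really deciding is whether a larger helping of a living preparation buys a surer effect. It needn't. Such effects can fade as the amount rises, so that the generous choice is the one that fails. Here the generous choice is two stromal cells per tumor cell. If those tumors grew normally, I'd have no positive control, and might blame the scanner for missing a difference that was never there.

With fresh marrow stroma, suppression can be clear at one cell per ten tumor cells, slight at equal numbers and absent at two to one. Nobody knows why, and labs get mixed results, so I must check it here. I'll take 10⁵ as my working dose and pilot it against 0, 10⁶ and 2 × 10⁶, with about twelve mice each. I'll weigh the tumors at two weeks and repeat the best dose before judging the scanner against it.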